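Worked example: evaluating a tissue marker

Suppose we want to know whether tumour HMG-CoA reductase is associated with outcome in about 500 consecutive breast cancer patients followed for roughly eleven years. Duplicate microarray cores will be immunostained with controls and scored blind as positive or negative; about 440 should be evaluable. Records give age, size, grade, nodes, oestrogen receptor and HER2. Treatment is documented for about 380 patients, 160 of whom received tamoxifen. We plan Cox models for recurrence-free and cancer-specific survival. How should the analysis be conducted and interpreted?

The main interpretive question is whether tamoxifen benefit could masquerade as an effect of the enzyme. This requires marker status to be associated with treatment, which is plausible if it tracks oestrogen receptor status. However, adjusting for receptor status, age and stage captures much of what determines prescribing. As a rough illustration, a remaining ten-point imbalance in tamoxifen use, with a treatment hazard ratio of 0.7, would shift the marker's hazard ratio by only about 3–4%. That could affect a borderline finding but would not create a substantial association.

Missing tissue could also select the sample, for example against small tumours. With about 88% evaluable, serious distortion is unlikely, and included and excluded patients can be compared directly.

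The planned Cox analysis is therefore appropriate. It should report Kaplan–Meier curves and crude and adjusted hazard ratios with confidence intervals, using age, size, grade, nodes, receptor status and HER2 as event numbers permit. Proportional hazards should be checked, and other-cause deaths censored for cancer-specific survival. Among patients with treatment records, fitting the model with and without tamoxifen provides a sensitivity check. A persistent association supports independent prognostic value in this cohort, without establishing causation. Any marker-by-tamoxifen interaction is exploratory, given only 160 treated patients and non-random allocation.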